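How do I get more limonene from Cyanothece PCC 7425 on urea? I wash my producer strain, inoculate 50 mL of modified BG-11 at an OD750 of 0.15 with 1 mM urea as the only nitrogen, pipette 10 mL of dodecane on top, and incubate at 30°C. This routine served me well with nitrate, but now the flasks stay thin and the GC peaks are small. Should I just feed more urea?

Change when you add the dodecane first. This strain tolerates it well on nitrate, but dilute cells on urea are inhibited by it. You are probably catching very little limonene in those first days and paying for it with the biomass that would make limonene later.

Inoculate as before, leave the solvent off for 72 hours, then add your 10 mL and keep it there. Feed 1 mM urea roughly every four days. Bigger feeds can backfire, because single doses above 2 mM shorten healthy growth.

The evidence for that timing is narrow, so check it with triplicate flasks overlaid on day zero, on day three or not at all. Run the same set on nitrate at twice the urea molarity. Dividing overlaid growth by solvent-free growth within each medium shows how much harm comes from dodecane. Repeat this whenever you change the recipe.

Judge the schedules by total limonene per culture volume, counting what you withdrew in samples. Even with the wait, expect at most about half your nitrate yield.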